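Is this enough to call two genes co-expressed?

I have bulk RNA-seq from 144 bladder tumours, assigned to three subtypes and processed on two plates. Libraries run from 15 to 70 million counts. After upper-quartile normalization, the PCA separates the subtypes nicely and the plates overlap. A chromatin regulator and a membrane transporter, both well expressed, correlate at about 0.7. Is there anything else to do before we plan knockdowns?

Yes, find out whether both genes follow library size. Counts often grow faster or slower than the total, and a single divisor cannot fix both behaviours. The remaining trends can produce or conceal a strong correlation, whatever the PCA shows.

Take L as log total filtered raw counts. Get each normalized gene's Spearman correlation with L; only about 5% should exceed 2/√144 ≈ 0.17 in magnitude. Plot your two against L, and compare rAB with (rAB − rAL·rBL)/√[(1 − rAL²)(1 − rBL²)].

If dependence is evident, use RUV-III:

1. In each subtype-by-plate group with at least 12 tumours, average the three biggest libraries and, separately, the three smallest, using log raw counts.
2. Centre each pair on its mean, stack them all, and call the top k right singular vectors α.
3. With housekeeping genes as controls c, compute W = Yc·αcᵀ(αc·αcᵀ)⁻¹, where Y is the sample-by-gene log counts and Yc its centred control columns.
4. Correlate genes in Y − Wα.

Use the lowest k that clears the dependence and keeps your subtypes. Correction can erase biology linked to depth, so verify the pair on another platform before the knockdowns.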